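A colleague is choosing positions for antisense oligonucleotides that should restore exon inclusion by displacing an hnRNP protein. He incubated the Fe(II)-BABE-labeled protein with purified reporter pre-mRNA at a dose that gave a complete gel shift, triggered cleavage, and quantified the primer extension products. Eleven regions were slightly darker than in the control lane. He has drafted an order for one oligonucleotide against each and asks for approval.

The order should wait for a better map. Many hnRNP proteins discriminate poorly among sequences, so several of these regions may be bound only because nothing else coats the RNA. Repeating the same purified reaction could simply reproduce them.

He should probe again with 9% splicing-competent nuclear extract present, along with 1 mM ATP and 20 mM creatine phosphate. Other RNA-binding proteins probably take up the marginal sites, which can sharpen the pattern even though some radicals are lost. His gel-shift dose may no longer suffice, so he should try 0.9 and 1.2 µM conjugate on 0.1 µM RNA. As the advantage is thinly documented, he should retain buffer-only lanes and see which condition yields higher ratios across repeats.

Those ratios come from scaling lanes to invariant bands and dividing by a mock-conjugated cysteine-free control under the same conditions. Regions reaching 2 deserve priority, provided that mutating the binding site abolishes cleavage. Values from 1.2 to 2 require replication. Each oligonucleotide will still need a splicing assay, since a real contact need not control the exon.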